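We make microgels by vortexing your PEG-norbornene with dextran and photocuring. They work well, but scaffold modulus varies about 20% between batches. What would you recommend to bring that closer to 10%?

I'd standardize packing first, because small differences in water between the particles strongly affect scaffold modulus. Swell the microgels overnight in the same buffer, then spin equal volumes under fixed conditions, such as 4,000 g for 10 minutes. Remove all the supernatant, mix the pellet, and adjust each batch to the same solids content using a dried sample, corrected for salt.

Then tighten these, in order:

- Weigh the PEG and dextran from large, single-lot stocks. Vortexing seems to partly homogenize the phases, so with a prompt cure, overall PEG largely sets polymer content, while a larger dextran phase tends to soften the particles. Check the cross-linker with Ellman's reagent on the day.
- Fix the tube, volume, temperature, and vortex speed and duration. Keep the delay before curing short and constant, since droplets start merging immediately and waiting half an hour or so can raise polymer content.
- Measure light intensity at the sample for both curing and annealing, and keep the sample depth constant.
- Use the same washes each time, about five at ten volumes, to clear the dextran.

To find where the scatter arises, test three separately packed scaffolds from each of three batches. If replicates vary nearly 20%, concentrate on packing, annealing and the measurement itself. If only batches differ, compare particle size and swelling.

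Should that leave you short of 10%, pool four batches before packing, which roughly halves random batch variation.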